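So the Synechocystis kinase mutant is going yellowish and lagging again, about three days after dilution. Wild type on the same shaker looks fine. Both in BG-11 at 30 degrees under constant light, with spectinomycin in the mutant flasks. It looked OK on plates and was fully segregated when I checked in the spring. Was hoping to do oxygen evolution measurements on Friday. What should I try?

My best bet is light stress, since freshly diluted cells lose the shading they have in dense cultures and colonies. Restart today from your greenest material at an OD730 of 0.2 to 0.3, and test these causes in parallel against a flask under your current conditions:

1. The light may be too strong for the mutant. Shade one flask with paper to about 15 to 20 µmol photons per square meter per second.
2. Spectinomycin may be stressing it, and your wild type doesn't face that. Omit it from another flask, as a segregated mutant needs no selection.
3. It may be short of carbon. Give a third flask 5 to 10 mM bicarbonate and 20 mM HEPES at pH 8, keeping the culture shallow.

Whichever stays green at day three points to the cause. If none does, make fresh BG-11 and return to frozen stock. Repeat the segregation PCR and streak on LB for contaminants meanwhile.

For Friday, also start both strains with all three changes combined. Measure green cultures at similar OD, adjusted to about 5 µg chlorophyll per mL with 10 mM bicarbonate. Report rates per cell or OD as well as per chlorophyll, since pigment loss skews the comparison. If the mutant is still yellow, treat Friday as a pilot.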